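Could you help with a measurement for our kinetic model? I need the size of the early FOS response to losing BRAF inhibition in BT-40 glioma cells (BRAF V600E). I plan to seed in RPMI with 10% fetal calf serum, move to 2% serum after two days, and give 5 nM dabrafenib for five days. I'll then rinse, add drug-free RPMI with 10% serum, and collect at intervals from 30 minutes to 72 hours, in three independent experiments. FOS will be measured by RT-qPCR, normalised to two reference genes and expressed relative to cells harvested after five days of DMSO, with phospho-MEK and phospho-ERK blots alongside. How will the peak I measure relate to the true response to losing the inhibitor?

The withdrawal step changes two things together: dabrafenib is removed, and serum rises from 2% to 10% after five days. FOS is a classic serum-response gene, typically peaking 30 to 60 minutes after stimulation, just when an early rebound is expected. The DMSO reference receives no such stimulus, so normalising to it cannot separate the two effects.

Rinsing alone can induce FOS, although gentle handling with warm medium should keep that contribution modest. The serum step is harder to dismiss. It would need to be small relative to the rebound, yet fresh serum commonly induces FOS by roughly several-fold to tens of fold. BRAF V600E normally blunts growth factor signalling through ERK-dependent feedback, but prolonged inhibition relieves that feedback, leaving these cells primed to respond. The phospho-MEK and phospho-ERK blots cannot identify the source, because both stimuli use that pathway.

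The measured peak will therefore most likely overestimate the response to inhibitor loss, possibly substantially, and its timing may be set partly by serum. The inputs need not be additive, so no fixed correction is reliable. For the model, withdraw into warm, drug-free 2% serum medium, ideally conditioned by parallel untreated cultures. At each time point, compare with cells rinsed identically and returned to the same medium containing 5 nM dabrafenib. That comparison isolates withdrawal, while identically handled DMSO cultures show whether FOS overshoots the untreated level. Add a 15-minute sample to define the rise.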